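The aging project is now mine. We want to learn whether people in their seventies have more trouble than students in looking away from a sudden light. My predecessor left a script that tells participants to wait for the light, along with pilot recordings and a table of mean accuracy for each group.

Above all, I must get people moving sooner: fixation offset becomes an urgent go signal, and the light follows 0–350 ms later. Otherwise slower responding could hide stronger capture, because mean accuracy lumps both together with lapses. I'll save even the guesses and compare the groups' accuracy across light-to-saccade times.

Urgency should put the deepest dip near 100 ms. Without it, reflex-like errors commonly take 160–250 ms, so lateness alone cannot identify lapses. I'll count those only on each group's own plateau. Not every lab finds this pattern, so I'll confirm it in both groups first.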